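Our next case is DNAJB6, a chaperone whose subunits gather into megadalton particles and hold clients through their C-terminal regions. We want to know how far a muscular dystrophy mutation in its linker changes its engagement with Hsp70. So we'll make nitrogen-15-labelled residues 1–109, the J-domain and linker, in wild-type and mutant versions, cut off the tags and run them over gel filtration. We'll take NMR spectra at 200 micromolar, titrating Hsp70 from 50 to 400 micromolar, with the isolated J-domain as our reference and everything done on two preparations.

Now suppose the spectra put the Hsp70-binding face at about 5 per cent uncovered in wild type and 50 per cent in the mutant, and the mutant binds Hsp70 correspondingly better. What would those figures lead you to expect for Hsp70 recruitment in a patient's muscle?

My first question is whether a fragment could be closed only because the rest of the protein is missing. To erase the difference, the C-terminal regions or neighbouring subunits would have to pry the wild-type linker off much of the time. But residues 1–109 include both the J-domain and its inhibitory linker helix, and that contact is intramolecular, held at high effective concentration. Assembly mainly involves regions further along, so I see little reason for it to undo the contact. Client binding may release it, but that would be normal regulation, which the mutant partly bypasses.

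I also wonder how far the tenfold ratio carries over. Tenfold more exposed surface gives roughly tenfold stronger binding while Hsp70 is subsaturating, but clustered J-domains, competing co-chaperones and the patient's remaining wild-type subunits will alter the total. An equal mixture would average about 28 per cent open, five or six times normal. These effects should change the size without reversing the direction.

So I would expect mutant DNAJB6 in muscle to recruit Hsp70 more readily, including when no client is loaded, potentially tying it up unproductively. The figures support a substantial loss of self-inhibition, with tenfold describing the fragment and only roughly guiding expectations for tissue.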